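Dear student,

A protein chemist would naturally expect that enriching a molecule strengthens the signal from all its parts. Yet when versican from diseased aorta is collected by its charged sugar chains, the signal from one end weakens. Cleaved pieces of that end lack the chains and leave in earlier fractions. A step meant to give you more can quietly sort some of your target out of the sample. Now to your plan.

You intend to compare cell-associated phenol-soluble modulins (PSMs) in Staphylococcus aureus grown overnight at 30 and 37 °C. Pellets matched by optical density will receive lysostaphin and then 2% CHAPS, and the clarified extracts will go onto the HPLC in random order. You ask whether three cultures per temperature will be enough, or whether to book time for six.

You too would be describing a whole from one fraction, and whatever prefers the other fraction goes missing in every replicate. Your clarified extract corresponds to the enriched versican, and your debris to those earlier fractions. The chemistry is less certain: proteins or lipids freed by digestion may bind PSMs and carry them down. Still, in the one strain examined, lysis gives less PSM than simply washing cells in CHAPS. Six cultures would sharpen an underestimate, and we don't know that both temperatures would suffer equally.

Please change the extraction first, and make surface PSM your stated quantity, since a cleared lysate won't supply the total. Vortex intact cells from 5 ml in 300 µl of 6 M guanidine hydrochloride for 10 minutes, and spin for 5 minutes at 20,000g. Assay the medium separately, as it holds most of the peptide. Pilot three independent cultures per temperature this way, and use their scatter to choose the final number.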